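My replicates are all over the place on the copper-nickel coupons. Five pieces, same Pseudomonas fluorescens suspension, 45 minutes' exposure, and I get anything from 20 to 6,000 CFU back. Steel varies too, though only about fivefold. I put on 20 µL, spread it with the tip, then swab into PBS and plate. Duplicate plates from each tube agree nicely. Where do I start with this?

Start with drying. Hand-spread 20 µL drops can dry at quite different times around your 45 minute mark, and both copper killing and desiccation of Pseudomonas accelerate as the film dries. Your duplicates largely clear the plating, while the fivefold range on steel suggests handling variation that copper then amplifies.

These are the things I'd fix, in order:

- Standardise the film. Spread over a marked area, away from edges and draughts. For a wet test, use a sterile coverslip or plastic film in a closed humid box. For a dry test, spread 1 to 2 µL of a more concentrated suspension, and sample earlier.
- Drop the swab. Put each whole coupon into 10 mL of neutraliser with glass beads and vortex for a minute, since swabs recover dried cells unevenly. Keep the speed and time identical, as rubbing and vortexing may kill copper-injured cells.
- Stop the exposure properly. PBS doesn't reliably quench copper, so use something like D/E broth, checked for recovery of a small inoculum in coupon eluate. Stagger the inoculations so each gets exactly 45 minutes, and plate promptly.
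- Match the surfaces. Tarnish, grease and finish all affect copper release, so degrease, rinse and dry every coupon identically, and use the same face.

For the quickest diagnosis, run five coupons of each metal your usual way and five covered and humid, recovering all by vortexing. Add three of each harvested immediately, and note when each open drop dries. If only the covered set tightens up, it was drying. If both do, it was recovery or carryover. Scatter at time zero points to pipetting, clumps or elution, so mix the suspension before each dose.

If the alloy alone stays erratic, number the coupons and rerun them to see whether the same pieces stay high, then repolish or replace the set. To check for loss of injured cells, compare contact plates with elution on extra coupons, using an inoculum low enough to count. A much larger excess on contact plates for the alloy than for steel would suggest it, but keep the two methods' counts separate. Also try 15 and 30 minutes, because small differences in killing rate become huge late in the curve. Compare log counts, and expect a spread within about half a log to be workable.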